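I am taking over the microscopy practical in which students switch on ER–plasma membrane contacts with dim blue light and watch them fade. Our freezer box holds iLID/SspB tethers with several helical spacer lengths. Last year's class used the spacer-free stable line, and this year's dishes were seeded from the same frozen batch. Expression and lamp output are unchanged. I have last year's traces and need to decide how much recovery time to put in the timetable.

I can reuse last year's timing. Moving to a longer rigid spacer would have required a new pilot, because its contacts would assemble sooner, become bigger, clear more slowly and level off further from baseline. My students have the same spacer-free line, so the old traces apply.

I will read the recovery half-time from those traces, expecting roughly six minutes, and allow four to five half-times, or about half an hour. Students will image recovery with non-activating light and check that contact area is back at baseline before trying another pulse.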